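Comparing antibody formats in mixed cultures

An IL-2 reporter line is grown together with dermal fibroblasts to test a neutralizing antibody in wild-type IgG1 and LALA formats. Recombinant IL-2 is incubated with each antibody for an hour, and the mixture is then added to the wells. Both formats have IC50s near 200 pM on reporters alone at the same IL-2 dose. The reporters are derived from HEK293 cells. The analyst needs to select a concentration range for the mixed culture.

The existing IC50 is a suitable starting estimate for both formats. What matters is how the cytokine reaches the responding cells. Here it is pipetted in after binding to antibody, and neither cell type is a meaningful source of IL-2.

A different forecast is needed when CD64-positive cells secrete the target continuously beside the reporters. Limited evidence suggests that a silenced antibody then needs about ten times its soluble IC50, while wild-type IgG1 holds near its original value by anchoring to the producers. Fibroblasts and HEK293 cells supply neither that local secretion of IL-2 nor CD64, so no such allowance belongs in this design.

Center an ordinary titration on 200 pM, for example with nine threefold dilutions from 20 nM. Keep the cytokine dose, preincubation and reading time unchanged. Include controls without cytokine and without antibody, and run reporters alone on the same plate. Fit four-parameter curves, verify the plateaus, and average log IC50s across repeats. The two formats should agree within normal assay variation.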